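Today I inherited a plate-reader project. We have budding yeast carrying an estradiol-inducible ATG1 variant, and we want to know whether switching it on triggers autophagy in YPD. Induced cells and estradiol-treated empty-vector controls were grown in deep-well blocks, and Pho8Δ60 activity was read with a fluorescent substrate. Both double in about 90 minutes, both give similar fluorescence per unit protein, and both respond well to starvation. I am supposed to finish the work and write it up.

Whatever instrument reads it, this signal is a pool of activated enzyme that growth keeps diluting. Its plateau above background is roughly flux × doubling time / ln 2, so our cells retain only about two hours of flux. Modest induction could vanish into background. Equal growth rates do not rescue the comparison, because the gap between strains shrinks while background stays. The starved wells barely divide, so they cannot vouch for sensitivity in the fed ones.

I need to stop division before calling this variant inactive.

1. I will keep three cultures per strain in log phase overnight at 30 °C, adding a set in synthetic medium, where growth is slower. I will use flasks to get 15–20 OD units per sample.
2. I will dilute to OD600 0.3, take starting samples, add estradiol, and split each culture three ways.
3. One portion gets one volume of fresh 2 M hydroxyurea, dissolved in the same medium, per nine volumes of culture. This gives 200 mM and arrests S phase without inhibiting TORC1. Rapamycin would induce autophagy itself.
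4. The second gets plain medium and stays in log phase by dilution, with estradiol held constant. The third is starved of nitrogen for four hours.
5. I will track OD, harvest arrested and dividing portions at four and eight hours, and compare activity per unit protein between the arrested strains.

A rise confined to the variant indicates induction, whereas a rising empty-vector control means drug stress confounds the test. I will blot for Sch9 Thr737 phosphorylation alongside starved cells, check that any signal needs Atg17 but not Atg19, and look for autophagic bodies by electron microscopy in induced pep4Δ cells without hydroxyurea.

This approach rests on one hyperactive Atg13 allele, with dilution inferred rather than measured. Arrested cells also keep gaining mass, so I will not quote absolute flux. For now, our negative is inconclusive.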